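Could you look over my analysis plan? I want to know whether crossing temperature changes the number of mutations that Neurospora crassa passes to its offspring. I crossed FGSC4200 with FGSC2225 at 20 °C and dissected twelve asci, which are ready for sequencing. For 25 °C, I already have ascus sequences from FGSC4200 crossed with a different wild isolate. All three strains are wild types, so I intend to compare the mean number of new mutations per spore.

FGSC2225 appears at only one of your temperatures, and that alone could produce a twofold difference. It is the Mauriceville isolate, a natural rid mutant that performs very little repeat-induced point mutation (RIP). RIP supplies most sexual-cycle mutations and acts before nuclear fusion, and a proficient mate does not rescue Mauriceville. Expect a handful of mutations from that genome and over a hundred from a proficient one. The spores will still show plenty of RIP, so their lower mean would look like an effect of cooling.

Here is what I would do.

1. Inspect rid in all three strains. Confirm activity in each genome, using your existing asci or a pilot cross.
2. Run the same pair of proficient parents at both temperatures. If you add a duplication as a reporter, put it in one of those strains.
3. Sequence the parents and all four meiotic products from every ascus. Score each 2:2 mutation once, trace its origin through neighboring polymorphisms, and keep the rare 3:1 events in their own table.
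4. Align the genome to itself. Define duplicates as matches exceeding 65% identity over at least 100 bp, with their 400 bp flanks as a second class and everything else as a third.
5. Pass simulated mutations through your pipeline, and divide each class's count by its recovered fraction.
6. For each parent and temperature, add the corrected counts and divide by the number of asci.
7. Check each genome's signature. With active RIP, nearly 90% of mutations fall in duplicates, and about 90% of those are C-to-T or G-to-A, mostly clustered on one strand. Average two parents only when both are proficient.

Your twelve asci remain useful for a provisional comparison of the FGSC4200 genome alone. Report Mauriceville separately, since evidence on its defect is limited and some activity may remain. Replicate the crosses before generalizing, because proficient strains also differ widely.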